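A chemist measuring weak binding by NMR would naturally assume that every proton on a molecule reports the same affinity. Yet different protons can disagree enough to reverse which of two molecules seems to bind more tightly. Nobody knows why. Following one proton conceals the conflict, however often the titration is repeated: precision with one readout doesn't establish agreement between readouts.

Exercise.

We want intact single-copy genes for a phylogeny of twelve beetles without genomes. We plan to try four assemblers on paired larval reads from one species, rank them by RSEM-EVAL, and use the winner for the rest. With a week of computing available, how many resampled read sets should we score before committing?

Solution. Every proposed replicate uses one readout, so adding more will tighten the error bars while leaving dependence on that readout unmeasured. The score is our proton, and the assemblers are our molecules. A seemingly secure winner could fill all twelve datasets with redundant contigs, causing useful markers to be rejected as multicopy.

Unlike the protons, assembly scores disagree for understood reasons. RSEM-EVAL favours completeness and, although it penalises size, puts up with many duplicates and misassemblies. TransRate favours accuracy and leanness but puts up with broken genes. Either alone can largely decide the winner. Some labs find nearly opposite rankings and others find agreement, so spend the week checking this before adding replicates.

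Score all four both ways, using the same reads and a 200-base cutoff. Record single-copy, duplicated, fragmented and missing conserved genes separately with BUSCO, and count proteins covered almost wholly by one contig. Commit to the least redundant assembler among those with high full-length recovery.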